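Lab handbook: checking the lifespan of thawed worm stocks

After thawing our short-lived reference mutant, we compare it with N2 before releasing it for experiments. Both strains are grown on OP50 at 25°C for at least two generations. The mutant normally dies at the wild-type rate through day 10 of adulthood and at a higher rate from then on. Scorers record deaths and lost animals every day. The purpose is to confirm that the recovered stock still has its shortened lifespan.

1. Record the standard logrank test as primary before scoring. Worm assays at 25°C need an early-weighted Wilcoxon test when groups differ mainly as young adults and later converge, as is common with different bacterial foods. Late deaths then dilute the logrank signal. This mutant's excess mortality starts late and persists, so late deaths carry the information and logrank is the appropriate choice.

2. Run mutant and N2 side by side in independent trials, using the same batch of seeded plates within each trial. This keeps variation in food and incubation from being mistaken for a strain difference.

3. Follow the plates until the last worm dies, because stopping early discards the ages of interest. Enter deaths as 1 and lost animals as 0 on the day last seen alive, so that lost worms contribute only the time observed.

4. Run `survdiff(Surv(day, dead) ~ strain + strata(trial), data = thaw, rho = 0)` in R's survival package. The test sums observed minus expected deaths with equal weight at each death time, giving Z = Σ(O−E)/√(ΣV), where V is the variance. Stratification keeps comparisons within trials. If several thawed stocks are tested against N2, correct for multiple comparisons.

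5. Record the difference in Kaplan-Meier mean lifespan with its confidence interval, and each strain's age at 75% mortality. These show the size of the defect, which a p-value cannot do.

6. Plot daily mortality, −ln(1 − deaths/number at risk), averaged over trials, against age on a log scale. The lines should overlap at first and then separate, confirming that the defect has its usual timing.

7. Release the stock if the test supports a shorter life and the size and timing match its records. If the interval is too wide to judge, repeat the assay with more worms. Trying other tests until one passes inflates false positives.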